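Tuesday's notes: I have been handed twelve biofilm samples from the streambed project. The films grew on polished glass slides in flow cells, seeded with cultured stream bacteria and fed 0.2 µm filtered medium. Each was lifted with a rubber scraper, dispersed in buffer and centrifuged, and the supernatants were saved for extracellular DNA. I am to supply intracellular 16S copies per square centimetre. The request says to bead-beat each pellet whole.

I first need to know what is in those pellets besides cells. If they held streambed sand or silt, I would hesitate, because even an ordinary load of sediment can lose more DNA during extraction than its attached bacteria bring in. I would then add whole-cell spikes and compare lysis with and without the grains. Findings on this are inconsistent between labs, and solids can help in soil or compost, so it needs checking for each material.

These films, though, came off smooth glass, were started from cultures and received only filtered medium. No sediment ever entered the system. A slow clearing spin would just throw away clumps of the biofilm that I am supposed to measure.

I will therefore follow the request. Each entire pellet goes into lysis buffer, through the bead beater and on to normal purification. I will quantify 16S, including a dilution to check inhibition, then multiply copies per µL of eluate by elution volume and divide by the scraped area. The comparison with solids can wait until someone brings me real streambed material.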